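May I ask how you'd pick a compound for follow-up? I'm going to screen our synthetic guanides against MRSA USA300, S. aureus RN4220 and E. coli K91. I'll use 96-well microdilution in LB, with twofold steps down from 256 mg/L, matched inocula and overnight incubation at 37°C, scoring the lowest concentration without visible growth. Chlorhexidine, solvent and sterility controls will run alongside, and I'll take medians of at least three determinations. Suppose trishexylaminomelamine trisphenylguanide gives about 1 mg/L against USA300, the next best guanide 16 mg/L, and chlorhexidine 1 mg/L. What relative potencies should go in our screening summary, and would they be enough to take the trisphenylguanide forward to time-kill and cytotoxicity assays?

I notice you're using LB rather than cation-adjusted Mueller–Hinton broth, and salts and medium components can shift the MICs of cationic compounds. Could that change your pick? It would have to favour one guanide over its relatives by four doubling dilutions. They all share the same broth and inoculum and should shift in broadly the same direction, so that seems unlikely. Chlorhexidine at 1 mg/L is also about where I'd expect it for S. aureus. I'd keep LB and name it alongside the MICs, including those for the other two strains.

For the summary, give the trisphenylguanide an MIC of about 1 mg/L against USA300, making it roughly 16 times as potent as the next best guanide and comparable to chlorhexidine, on a mass basis. Microdilution is good to about one twofold step, so the lead over the other guanides is well beyond ordinary scatter.

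Yes, that's enough to take it forward. I'd run time-kill at 1, 2 and 4 times the MIC, and carry chlorhexidine through both that and the cytotoxicity assay as your benchmark.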